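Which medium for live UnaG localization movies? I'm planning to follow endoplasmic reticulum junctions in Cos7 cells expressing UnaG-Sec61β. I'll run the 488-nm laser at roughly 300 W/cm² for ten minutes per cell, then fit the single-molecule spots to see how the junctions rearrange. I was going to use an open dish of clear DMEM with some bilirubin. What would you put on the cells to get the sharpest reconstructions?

Best answer: Keep the bilirubin, but add glucose oxidase and catalase. Use phenol-red-free, high-glucose DMEM containing 75 mM HEPES (pH 8), 2% w/v glucose, 560 µg/mL glucose oxidase, 400 µg/mL catalase and 300–1000 nM bilirubin.

Your aerated dish would cost you photons, because light-driven oxidation of bilirubin is the main thing that turns UnaG off. Scavenging oxygen makes isolated UnaG stay on roughly five times longer and brightens single molecules in fixed cells, though the size of the live-cell benefit isn't established. You still get blinking, since the protein picks up new bilirubin.

Your cells should cope, too. Long exposures at your intensity stop unprotected Cos7 cells moving, but in this mixture they live beyond 3 hours after as much as 15 minutes. Which ingredient protects them is unsettled, so include them all.

Watch movement, shape and viability after your ten minutes, next to unlit dishes in this mixture and in normal medium. If the cells hold up, record your junctions in the full mixture.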